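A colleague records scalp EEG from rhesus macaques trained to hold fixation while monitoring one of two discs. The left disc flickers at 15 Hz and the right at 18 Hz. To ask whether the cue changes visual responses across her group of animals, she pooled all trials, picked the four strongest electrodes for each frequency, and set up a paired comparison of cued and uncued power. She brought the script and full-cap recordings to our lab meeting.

We recommended replacing the electrode selection. Pooling protects against circularity, but it finds where the response is large, which need not be where attention changes it. A disc can drive its strongest response contralaterally while attention acts ipsilaterally, so a null result at four peak electrodes would settle little. The evidence for this displacement is limited and comes from humans, so she should examine both hemispheres without assuming either outcome.

For each animal and disc, she should subtract uncued from cued evoked power at every electrode and run a cluster-based permutation test. This means thresholding paired t-values at p < .05 and summing same-sign neighbours, including those across the midline. She then reverses the signs of whole animal maps at random at least 1,000 times, recording the largest absolute cluster sum. With two discs, an observed cluster's magnitude should exceed the 97.5th percentile. Fewer than seven animals cannot provide enough sign patterns to reach that level.

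Plotting cued, uncued, and difference maps together will show whether her original electrodes covered the effect.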